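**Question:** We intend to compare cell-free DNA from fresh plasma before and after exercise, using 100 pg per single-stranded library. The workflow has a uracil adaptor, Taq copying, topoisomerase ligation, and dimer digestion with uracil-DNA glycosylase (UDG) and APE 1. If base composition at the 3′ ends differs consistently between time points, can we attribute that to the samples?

**Best answer:** Your inserts share a tube with enzymes meant to destroy a by-product, and that can erase real features if both contain the enzymes' substrate. Ancient DNA does, because deamination turns cytosine into uracil. Despite being copied first, it can lose its 3′ C-to-T signal while 5′ damage and library statistics look fine, so it calls for an abasic dSpacer adaptor without digestion.

Fresh cell-free DNA has negligible uracil, leaving UDG essentially nothing to take from your inserts. You can read a consistent difference as belonging to the samples. Digestion is also the better dimer control for such scarce material. Add 1 µL of each enzyme to the 50 µL PCR mix, and incubate for 15 minutes at 37°C before fill-in.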